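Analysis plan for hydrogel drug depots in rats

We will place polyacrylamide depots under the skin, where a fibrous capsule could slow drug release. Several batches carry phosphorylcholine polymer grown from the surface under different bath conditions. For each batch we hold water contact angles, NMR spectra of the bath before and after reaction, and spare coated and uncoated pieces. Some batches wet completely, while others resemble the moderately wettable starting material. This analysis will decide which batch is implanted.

Differences of this kind arise largely from how long the chains grow. Free initiator in the bath keeps them short, leaving a nanometre coating that barely alters wetting. Without it, growth can reach micrometres and produce a fully wetting but rough surface that scars more than the bare gel. Ranking by lowest angle could therefore select our worst batch.

We will instead proceed as follows.

1. We will obtain conversion from the loss of vinyl signal against an internal standard, then multiply by [monomer]/[free initiator] to estimate chain length. The target is about ten units.
2. We will verify grafting by surface phosphorus.
3. We will measure RMS roughness by optical profilometry at fixed settings and advance only a grafted batch that is no rougher than uncoated pieces. This is the deciding criterion.
4. If all batches are too rough, we will repeat the synthesis with more free initiator.

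Support for this rule comes from the mouse peritoneum, and roughness has not been isolated as the cause. We will therefore compare capsule frequency, thickness and collagen per area against uncoated depots.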